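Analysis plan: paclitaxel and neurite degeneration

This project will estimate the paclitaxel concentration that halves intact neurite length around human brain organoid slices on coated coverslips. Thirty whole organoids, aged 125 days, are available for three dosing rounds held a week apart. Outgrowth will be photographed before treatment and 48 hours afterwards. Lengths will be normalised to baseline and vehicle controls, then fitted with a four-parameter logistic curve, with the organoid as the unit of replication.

Ordinarily, one cutting session would supply every round, but slices stored floating for days may never attach, leaving later curves without neurites to measure. Each round's organoids will therefore remain whole until its plating day, about five days before dosing. Slices will reach the coverslips after only 1–3 hours of recovery.

Central necrosis will not justify earlier cutting or exclusion, because dead cores generally detach and the remaining rings sprout. Since no precise time limit is established, we will report cutting-to-plating intervals and attachment alongside each fit.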